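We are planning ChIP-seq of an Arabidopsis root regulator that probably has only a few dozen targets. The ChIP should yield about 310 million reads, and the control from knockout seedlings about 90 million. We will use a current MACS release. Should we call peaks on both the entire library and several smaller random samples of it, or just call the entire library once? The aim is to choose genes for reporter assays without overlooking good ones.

Best answer: Take the first option. More reads can mean fewer real peaks. With NLRC5 in mouse T cells, MACS2 2.0.10 and a much shallower control, default calling on a very deep library returns roughly half what its subsets return. That may not carry over to your plant or your release, but a single run cannot tell you.

Your fairly deep control is no reason to skip the check. The cause could be scaling between unequal libraries, or it could be absolute depth, which more control reads might not fix. Subsampling reduces both.

Start with five random samples of 30 million ChIP reads, although another size may suit your factor better. Process these and the entire library with one control and the default q = 0.05. Then overlap the coordinates to find peaks that keep appearing in the samples but not in the full call. Because all five share one library's artifacts, verify those peaks with a biological replicate or ChIP-qPCR against knockout seedlings.

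If they are real, pick your reporter genes from the subset peaks. If the full call already holds every recurring peak, pick from that.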